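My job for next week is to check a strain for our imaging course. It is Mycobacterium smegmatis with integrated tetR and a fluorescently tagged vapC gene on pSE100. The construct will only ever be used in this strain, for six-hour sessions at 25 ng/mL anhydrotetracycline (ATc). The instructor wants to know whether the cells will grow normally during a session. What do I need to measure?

My first thought is that normal growth on ATc can be misleading. Rv3320c on pSE100 is negative by induction, yet M. smegmatis without TetR yields at least a thousandfold fewer transformants with it than with empty vector. If I were classifying genes as inhibitors, I would need that transformation comparison as well.

But this construct will always be in the TetR strain, at one dose, for six hours. I can test those exact conditions. Whatever it might do without the repressor would not alter my answer to the instructor, so ordinary induction is enough.

1. I'll grow three independent cultures of the course strain without ATc, plus three of the same host carrying empty pSE100. I'll use the course's medium, antibiotics and temperature.

2. I'll adjust them to the starting density that the students will use and split each in two. One half gets 25 ng/mL ATc, and the other gets the same volume of solvent. The vector cultures will show any effect of ATc itself.

3. I'll read optical density hourly and plate tenfold dilutions at zero, three and six hours. An overnight reading would be a poor substitute, since viable counts can rebound within a day.

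4. I'll look at the induced cells under the microscope to confirm that they give the fluorescence the class needs.

5. I'll compare growth curves and viable counts for the induced strain with both its uninduced half and the induced vector control, using the spread among replicates to judge any difference.

If the induced strain falls behind, I'll tell the instructor that the dose or construct needs changing. If it keeps pace, I'll write "this strain grows normally for six hours at 25 ng/mL ATc" and approve it for the course.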